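A hasty reader, seeing that a mutant Alix fragment still captures the protein Gag from cell extracts, would declare their interaction intact. In fact the proteins touch at two places, and the mutation breaks one. The remaining contact is enough to give a positive result.

A related error arises with drugs that enlist two enzymes to destroy a protein. A version that cannot enlist one may match the original, probably because it builds up more inside cells and exploits the other. In each case, what remains gives a falsely small impression of what was lost.

**Worked case**

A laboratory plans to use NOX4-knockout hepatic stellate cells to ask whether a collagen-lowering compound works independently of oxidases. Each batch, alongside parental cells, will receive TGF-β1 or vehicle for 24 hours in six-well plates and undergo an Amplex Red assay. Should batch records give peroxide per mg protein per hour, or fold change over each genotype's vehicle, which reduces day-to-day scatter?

The deleted NOX4 stands where the broken contact and the unused enzyme stood. NOX1 may be the survivor, maintaining collagen induction. A compound acting on NOX1 would then still work in the knockout and be misclassified as oxidase-independent. The two formats differ in whether they can expose that survivor.

NOX4-knockout cells can stop raising H₂O₂ in response to TGF-β while producing more at rest than parental cells do. NOX1 supports this output at unchanged expression, accompanied by increased p22phox, their common subunit. A fold change of one describes both this state and true depletion.

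Choose the absolute rates, and compare all four. Other laboratories' experience is mixed, so let these measurements decide for your line. Measure p22phox and the other partners as well. If production is high and flat, silence NOX1 transiently, confirm that output falls, and establish how much collagen induction remains before testing the compound.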